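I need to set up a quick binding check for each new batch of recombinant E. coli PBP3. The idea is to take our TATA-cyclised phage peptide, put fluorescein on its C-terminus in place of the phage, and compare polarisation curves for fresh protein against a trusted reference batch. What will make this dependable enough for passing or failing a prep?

A poor tracer could have me blaming good protein. Replacing the phage with fluorescein sounds harmless, but apparent affinity can be a hundredfold or more worse than with an N-terminal dye. Only one PBP3 peptide is known to behave that way, so ours needs its own test. I'll make both end-labelled versions and titrate the reference batch against them on one plate. Should neither bind well, I'll check the dye-free peptide by surface plasmon resonance before replacing it. Otherwise, the version with tight binding and a clear signal becomes our batch tracer.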